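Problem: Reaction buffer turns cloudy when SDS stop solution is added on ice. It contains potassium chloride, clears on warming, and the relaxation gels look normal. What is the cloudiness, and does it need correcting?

The cloudiness is almost certainly potassium dodecyl sulfate, which is poorly soluble in the cold and redissolves on warming. With normal relaxation gels, it doesn't need correcting.

- Keep the SDS stop solution at room temperature and add it before chilling the tubes, if you want to reduce the clouding.
- Warm cloudy samples at 37 °C for a few minutes and mix before loading. Avoid spinning them while cloudy, since the precipitate can carry down protein and any covalently attached DNA.
- If you later run cleavage assays, add SDS at the reaction temperature and keep the samples warm through proteinase K digestion, because chilling first can let complexes reseal.

There is no reason to replace the potassium chloride in a buffer that works.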